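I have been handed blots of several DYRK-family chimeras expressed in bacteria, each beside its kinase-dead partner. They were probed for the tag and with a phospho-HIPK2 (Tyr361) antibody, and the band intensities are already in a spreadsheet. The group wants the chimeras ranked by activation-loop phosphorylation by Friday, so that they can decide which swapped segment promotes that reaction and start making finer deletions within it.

The deletion plan depends on these bands coming from the loop tyrosine. My first inclination was to accept that, given the conserved loop and the antibody's history, but neither tests specificity. This antibody recognizes bacterial DYRK1A even when its loop tyrosine, Tyr321, is replaced by phenylalanine. The dead partners cannot help, since they lose every autophosphorylation site. A segment could top my ranking just by bringing extra tyrosines with it.

The evidence for off-site binding is qualitative, so I have no correction factor. I need to check our own constructs.

First, I will request a loop tyrosine-to-phenylalanine version of each chimera and express it with the unmutated and dead versions under identical conditions. This matters most, and one parental control will not do, because the chimeras carry different tyrosines.

Next, I will probe each trio with our antibody, any alternative loop antibodies, a general phosphotyrosine antibody and the tag antibody. Performance will decide which reagent I keep. I will subtract the dead lane's background from each phospho-signal and divide by the tag signal, leaving out constructs whose tag is barely detectable.

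Then I will read the phenylalanine lanes. Wherever a band persists, the antibody is not site-specific for that chimera. I cannot rescue the ranking by subtracting that band, because the substitution may also change activity at other sites. Wherever the band disappears, I need to see phosphotyrosine remaining elsewhere, or I may only have made another dead kinase. If no antibody passes, I will ask for tandem mass spectrometry of the loop peptides before we choose a segment.

On Friday I can say which chimeras show tyrosine autophosphorylation, which is useful evidence that they fold into active enzymes. I will name the antibody, explain that the residue is unidentified, and recommend holding the deletions until the controls are in.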